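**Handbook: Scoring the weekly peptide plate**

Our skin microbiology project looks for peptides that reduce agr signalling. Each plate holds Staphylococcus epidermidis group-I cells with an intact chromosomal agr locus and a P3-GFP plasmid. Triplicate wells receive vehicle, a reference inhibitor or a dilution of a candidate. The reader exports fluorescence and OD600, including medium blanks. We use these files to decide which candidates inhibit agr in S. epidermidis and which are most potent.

1. Note the host. Bacillus subtilis reporters need native confirmation, because inhibitors can activate them and basal AgrA activity can narrow their range. These cells are S. epidermidis itself, so ordinary scoring applies.
2. Subtract blanks and divide fluorescence by OD600, since cell density affects brightness.
3. Express each value as a percentage of vehicle, which represents signalling driven by the cells' own peptide.
4. Record reproducible decreases with normal growth as inhibition, because they were measured in the target species.
5. Rank candidates by fitted IC50, since one dose cannot establish potency.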